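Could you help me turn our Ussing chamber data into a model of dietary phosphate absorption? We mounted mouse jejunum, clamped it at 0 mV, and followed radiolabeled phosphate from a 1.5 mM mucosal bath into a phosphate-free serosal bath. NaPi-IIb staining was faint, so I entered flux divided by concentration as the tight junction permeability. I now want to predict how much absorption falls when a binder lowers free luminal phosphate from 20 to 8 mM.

Check that permeability before extrapolating. Even a scarce, saturated carrier can supply much of the flux at 1.5 mM, and your model would scale that capped contribution with concentration, exaggerating the binder's effect.

In matched tissue at 0 mV, put 1.5 mM phosphate and tracer on the serosal side, leaving the mucosal side phosphate-free. If the two directions match, keep your value. If absorption is larger, use reverse flux divided by concentration as passive permeability, and enter the difference between directions as a separate saturated term. Then run the binder prediction.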